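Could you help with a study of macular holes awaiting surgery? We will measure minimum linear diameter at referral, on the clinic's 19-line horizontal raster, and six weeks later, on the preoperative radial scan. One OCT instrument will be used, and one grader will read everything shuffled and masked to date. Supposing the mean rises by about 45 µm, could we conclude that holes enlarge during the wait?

The obvious worry is a grader who expects growth, but shuffling and masking address that. What concerns me is that one visit samples a single direction and the other samples many. Searching more directions across an oval tends to find a greater width, even when nothing has changed.

Your referral scan is the restricted one, and normally reads about 45 to 50 µm below a radial scan. Perfectly stable holes could produce your whole result, with some apparently crossing a size cutoff.

The diameter is defined as the tightest gap in the hole's widest meridian, which is horizontal only about a quarter of the time. Take about 24 centred radial sections at both visits, find the widest meridian each time, and measure its narrowest gap. If referral imaging cannot change, repeat the same raster before surgery and compare raster with raster, treating both as approximate lower bounds on size.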